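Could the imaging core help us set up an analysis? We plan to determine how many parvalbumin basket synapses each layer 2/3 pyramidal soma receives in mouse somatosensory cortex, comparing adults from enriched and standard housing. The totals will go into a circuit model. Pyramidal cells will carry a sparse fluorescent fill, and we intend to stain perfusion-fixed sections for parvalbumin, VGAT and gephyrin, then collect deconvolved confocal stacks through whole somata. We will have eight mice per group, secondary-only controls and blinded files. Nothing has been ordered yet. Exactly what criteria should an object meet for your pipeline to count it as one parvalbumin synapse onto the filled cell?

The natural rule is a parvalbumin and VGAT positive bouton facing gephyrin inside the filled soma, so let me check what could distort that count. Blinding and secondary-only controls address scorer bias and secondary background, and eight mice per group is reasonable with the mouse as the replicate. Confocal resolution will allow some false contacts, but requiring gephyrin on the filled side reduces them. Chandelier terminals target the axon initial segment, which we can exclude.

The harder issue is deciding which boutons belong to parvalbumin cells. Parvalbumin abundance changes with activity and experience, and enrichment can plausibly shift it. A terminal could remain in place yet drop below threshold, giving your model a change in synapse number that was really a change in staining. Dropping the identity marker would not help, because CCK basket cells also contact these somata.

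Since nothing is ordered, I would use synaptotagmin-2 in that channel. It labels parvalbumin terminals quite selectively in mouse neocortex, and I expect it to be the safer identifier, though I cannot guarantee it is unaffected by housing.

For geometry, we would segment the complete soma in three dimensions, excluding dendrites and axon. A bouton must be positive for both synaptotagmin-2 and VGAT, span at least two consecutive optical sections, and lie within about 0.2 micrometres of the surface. Should it also have to face gephyrin? Having doubted parvalbumin, I should ask the same of the scaffold. A real synapse with too little gephyrin would look exactly like a bystander. Secondary-only controls reveal false signal and say nothing about missing signal, while blinding and eight mice per group would simply reproduce the omission.

Whether this happens often is something only experiment can reveal, and the evidence so far is limited. On neocortical pyramidal somata, about a fifth to a third of real inhibitory synapses can show no detectable gephyrin. Requiring it would undercount, favour large boutons and let a change in gephyrin after enrichment pass for a change in number. Findings differ between labs, so your pilot should check this.

I would add the GABA-A receptor α1 subunit to the order. The pipeline should count each qualifying bouton once when α1 signal lies between it and the filled soma. Gephyrin goes in a fifth channel or companion series and is scored separately as detected or undetected, never deciding inclusion. Report appositions, receptor-confirmed synapses and the gephyrin-positive fraction for each cell and mouse.

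Because this confocal rule needs validating, calibrate the distances against shifted channels, and check some gephyrin-negative contacts by serial electron microscopy. Until then, the totals remain estimates.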